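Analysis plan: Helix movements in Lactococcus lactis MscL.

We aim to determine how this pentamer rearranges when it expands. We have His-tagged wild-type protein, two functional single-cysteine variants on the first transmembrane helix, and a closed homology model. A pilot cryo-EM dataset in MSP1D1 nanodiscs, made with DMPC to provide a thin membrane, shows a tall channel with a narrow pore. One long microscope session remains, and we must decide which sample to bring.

A quick reading would conclude that this channel cannot expand in discs, since even a thin lipid left it closed. However, bulk thickness is an unreliable guide inside a scaffold. E. coli MscL remains closed in DMPC and DOPC discs but flattens in longer, high-melting DSPC, possibly because underfilled discs generate tension. Whether our homolog does likewise must be tested.

1. We will make DSPC our lead condition and DOPC our control, using untagged MSP1D1 for both after confirming room for several lipid rings.
2. We will dissolve each lipid in buffer with 20 mM cholate and 0.05% DDM, then combine protein, scaffold and lipid at a molar ratio near 1:1:80.
3. Mixtures will stand for 40 minutes at room temperature, followed by adsorbent beads overnight at 4 °C and nickel purification. Staying far below DSPC's 55 °C transition is deliberate. We will not chase yield with heat or extra lipid, which might weaken expansion, although that is untested.
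4. Before making grids, we will measure both spin-labeled variants by DEER, reducing pump efficiency to limit multispin artifacts. Each state should give two distances.
5. We will normalize each measured distribution P and simulated closed distribution Q to sum to one. We will calculate overlap, Σ√(PQ), and earth mover's distance, Σ|F_P − F_Q|Δr, with F the cumulative distribution and Δr the bin width. DSPC earns the session if it reproducibly gives lower overlap and greater distance than DOPC.
6. We will collect as many movies as possible and classify first without symmetry, seeking flatter side views and wider pores. Heterogeneity may restrict us to placing helices.
7. Hydrogen-deuterium exchange will independently test for increased uptake at the pore entrance.

A pore well short of the roughly 28 Å expected for full opening will be reported as expanded or possibly subconducting.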